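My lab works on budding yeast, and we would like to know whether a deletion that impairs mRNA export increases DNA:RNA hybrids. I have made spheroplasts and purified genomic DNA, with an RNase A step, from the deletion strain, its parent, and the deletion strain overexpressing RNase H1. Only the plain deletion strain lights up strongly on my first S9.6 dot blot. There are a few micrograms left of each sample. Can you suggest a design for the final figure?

Build the figure around paired digests of all three samples. Yeast extracts can contain double-stranded RNA even after RNase A, and S9.6 binds it only about five to six times less tightly than hybrids. In bacteria this material can mimic both a mutant's increase and its rescue. Whether it does so in your strains is uncertain, so overexpression alone cannot authenticate the spot.

Prepare three tubes per strain, each holding 300 ng in RNase III buffer. Leave the first without enzyme, put 2 units of RNase III in the second, and put the same plus RNase H in the third. Hold them at 37°C for three hours, phenol/chloroform extract, ethanol precipitate, and load half of each as three rows on one membrane.

Row two minus row three is your hybrid estimate, calculated separately for each strain. Row one minus row two reveals how much duplex RNA contributed. Row three should be close to invisible, so extend the digestion if it persists. Heavy contamination would not rule out a real increase underneath.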